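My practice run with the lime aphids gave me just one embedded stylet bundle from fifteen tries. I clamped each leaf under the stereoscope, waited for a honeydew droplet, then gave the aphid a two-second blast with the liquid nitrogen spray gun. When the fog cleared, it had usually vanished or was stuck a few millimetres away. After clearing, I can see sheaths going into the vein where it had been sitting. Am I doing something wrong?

The spray gun is probably blowing the aphids off and pulling out their stylets before they freeze. It delivers a burst of gas ahead of the liquid, which would explain the bodies landing a few millimetres away. Your selection sounds fine, since honeydew and sheaths reaching the vein both indicate feeding.

I would switch to freezing from behind, so that the leaf shields the insect. Support the leaf with the aphid hanging underneath, let it settle, and wait for honeydew. Then pour liquid nitrogen onto the upper surface. Approach smoothly, as lime aphids startle easily, and use older nymphs because the winged adults readily jump. Alternatively, hold a copper or aluminium block, cooled in liquid nitrogen until vigorous boiling stops, against that surface for about ten seconds, or lower the whole leaf gently into liquid nitrogen. If you must use the gun, run it off target until liquid flows, then spray the face opposite the aphid.

You could also be losing some to snapping or later handling, so examine a few displaced aphids. Long, protruding stylets mean they were pulled out, stumps mean they snapped and may still be embedded, and stylets tucked inside the labium suggest the aphid withdrew. Even from behind, perhaps only one pour in two or three will leave stylets in place, so try ten to check your yield on lime. Transfer the leaves frozen into ethanol at −80 °C, with or without their aphids. Pipette solutions off instead of moving the leaf, checking for stylets after each change.

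Keep your practice leaves too, as empty sheaths still show the route to the vein.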